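Why might a system keep running after its supply is cut?

A truncated helicase, an enzyme that separates DNA strands, can work with no ATP added. It probably retains nucleotide from the cells that produced it, since longer dialysis can make it dependent on added ATP again.

A protein-making mixture assembled from purified parts can likewise show nucleoside diphosphate kinase activity when that enzyme is omitted. Other components contain it as an impurity, and must be cleaned or left out before dependence on newly made kinase becomes clear.

Each preparation seems to bring along what the experimenter meant to withhold.

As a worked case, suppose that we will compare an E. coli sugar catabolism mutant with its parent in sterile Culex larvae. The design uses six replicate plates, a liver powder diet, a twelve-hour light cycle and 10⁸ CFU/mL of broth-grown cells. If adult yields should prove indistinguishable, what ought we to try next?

Here too, something is taken away while a bulky preparation is put in, and its cargo could cover the loss. The deletion corresponds to the omitted ATP or kinase, and nutrients within the inoculum to the carryover. A useful pathway might therefore be dismissed. Unlike an impurity, these nutrients belong to the cells, so the practical remedy is dilution.

In Aedes aegypti, heavy inocula hide the contribution of fatty acid degradation, probably by providing ready-made metabolites. Another host and pathway need their own test. Before refining the readout, repeat with both strains at about 10³ and 10⁸ CFU/mL, raising the lower dose only if the parent fails there. Count bacteria in water and larvae. Masking should appear as fewer adults at the low dose despite normal proliferation and colonisation.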